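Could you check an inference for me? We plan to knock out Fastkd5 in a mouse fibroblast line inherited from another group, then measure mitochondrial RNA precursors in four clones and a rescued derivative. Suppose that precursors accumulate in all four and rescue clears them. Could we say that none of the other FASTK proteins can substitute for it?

Your claim concerns proteins that the experiment never observes. A backup that is absent looks just like one that is present and ineffective, and cells descended from one parent can't distinguish these for you.

Your result would show that this line needs Fastkd5 for normal processing. But if a relative is silent, all four clones lack two members, and you could understate the family's ability to substitute. Human HAP1 cells can lack FASTKD2 before any editing, though not every laboratory finds this. That proves nothing about fibroblasts, but it justifies looking.

Profile the whole family in your parental stock first, by RT-PCR and by blots of lysate and enriched mitochondria, against mouse cells known to express each member. If one is missing, exclude it from your claim, or repeat the knockout in a line that has both. Then profile the clones for changes in either direction. In HAP1, losing FASTKD5 can lower FASTKD3 and the processing factors MRPP1 and ELAC2, so part of your phenotype might be indirect. Include those proteins, and confirm that rescue returns them to parental levels.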